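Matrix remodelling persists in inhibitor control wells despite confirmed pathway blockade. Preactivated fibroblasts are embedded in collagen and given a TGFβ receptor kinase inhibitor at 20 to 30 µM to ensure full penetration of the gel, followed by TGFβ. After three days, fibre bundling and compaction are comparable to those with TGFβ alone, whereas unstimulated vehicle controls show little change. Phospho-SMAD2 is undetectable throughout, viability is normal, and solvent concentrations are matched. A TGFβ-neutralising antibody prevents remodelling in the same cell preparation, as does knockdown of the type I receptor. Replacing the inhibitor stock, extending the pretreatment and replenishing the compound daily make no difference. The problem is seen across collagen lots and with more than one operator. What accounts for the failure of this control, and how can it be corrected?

The likeliest cause is overdosing. LY2109761, for example, can suppress remodelling near 2 µM yet drive it through MEK and ERK at 20 µM, despite SMAD2 blockade and normal viability. This is probably off-target and may not apply to every inhibitor. Small molecules readily penetrate collagen, so the excess is unnecessary.

1. Titrate from 0.1 to 30 µM, with and without TGFβ. Remodelling with high-dose inhibitor alone would implicate the compound.
2. Use the lowest dose that suppresses both phospho-SMAD2 and compaction without raising phospho-ERK, often 1 to 5 µM, depending on potency.
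3. Confirm with a structurally unrelated ALK5 inhibitor, also titrated.
4. To check MEK dependence, test whether nontoxic PD0325901 prevents the high-dose remodelling.

If remodelling still requires TGFβ and resists both ALK5 inhibitors across doses, suspect kinase-independent receptor signalling through TRAF6, TAK1 and p38, which also fits your antibody and knockdown results. Check phospho-p38 and test TAK1 or p38 inhibition. Meanwhile, use the neutralising antibody as your control.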